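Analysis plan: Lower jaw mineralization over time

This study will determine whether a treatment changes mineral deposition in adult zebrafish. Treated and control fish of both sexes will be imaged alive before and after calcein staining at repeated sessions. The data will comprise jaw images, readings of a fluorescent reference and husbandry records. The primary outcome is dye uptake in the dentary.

All measurements will exclude breeding tubercles, because the dead keratinized caps of these epidermal structures also accumulate calcein. Their signal vanishes within a day of shedding and can be restored only after 7–14 days. A whole-jaw outline would therefore confound mineralization with skin turnover, even after baseline subtraction. Groups could also differ simply in how many tubercles they develop.

1. We will map the disc and row on each side at every session. Anesthetized fish will be viewed ventrally and laterally, in reflected light and fluorescence.

2. We will acquire confocal stacks from the surface into the dentary, with constant settings, a pinhole near one Airy unit and a reflection channel.

3. We will mask the epidermis before any projection, which is the decisive step. Its boundary will be drawn in orthogonal views of each stack, separating superficial hollow cones from bone by shape and depth. Brightness alone cannot distinguish them.

4. We will place the bone region by anatomical landmarks, avoiding overlying tubercles where possible because they may attenuate light.

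5. For any series limited to widefield images, we will omit every position that ever holds a tubercle, whether labeled or not, plus a margin covering its glow. Background will be sampled outside this zone.

6. We will compute F = (mean bone − mean background) / mean fluorescent reference. Uptake, defined as poststaining F minus prestaining F, will be compared between groups.

7. We will log spawning and quantify tubercle fluorescence separately. Masks will be reviewed whenever bone values follow that signal, fall suddenly on one side or rebound over one to two weeks.

These corrections are inferred from anatomy, and the size of the bias is unknown. We will estimate it from masked and unmasked pilot images, locate the label in endpoint cryosections, and validate the bone findings against micro-CT or histology.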